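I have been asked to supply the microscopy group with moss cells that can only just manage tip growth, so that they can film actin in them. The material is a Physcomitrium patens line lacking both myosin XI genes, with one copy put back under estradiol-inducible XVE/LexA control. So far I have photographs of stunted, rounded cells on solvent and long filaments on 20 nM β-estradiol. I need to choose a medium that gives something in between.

The natural first try is 0, 1, 10 and 100 nM. But this switch can take moss from null to nearly normal below 1 nM, so I could get three identical, healthy plates. Adding 0.1 nM would hardly fix that, since a mere doubling can carry cells past the state I want.

I'll pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, with wild type alongside. That last plate matters because some lines need far more inducer, and filaments at 20 nM don't prove that mine has reached its ceiling. If 1 µM beats 5 nM in expression or growth, I'll titrate between 1 nM and 1 µM.

Could I choose by RT-qPCR? Probably not, since visibly different cultures may all read near the detection limit. I'll score shape and cell length at five days and take the lowest dose that gives growing tips. Transcripts can tell me whether the ceiling falls short of both native genes combined.

This range rests on one construct for another gene, so if my transition lies elsewhere, I'll recentre in twofold steps.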